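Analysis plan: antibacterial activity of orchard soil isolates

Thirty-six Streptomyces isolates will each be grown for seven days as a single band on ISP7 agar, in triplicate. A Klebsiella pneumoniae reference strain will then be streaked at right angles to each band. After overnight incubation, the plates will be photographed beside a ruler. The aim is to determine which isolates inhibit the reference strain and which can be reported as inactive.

The outcome will be inhibited length along the entire streak. Klebsiella can grow beside an active Streptomyces on ISP7 yet fail farther out, so a 0 mm gap does not establish inactivity.

The indicator will be adjusted to 0.5 McFarland and swabbed evenly, because a loop running dry mimics distant inhibition. Streaks will be as long as possible, about 2 cm apart, with both ends marked. Identical streaks on producer-free plates of the same medium and age must grow evenly throughout.

Every stretch will be classified as normal, impaired or absent growth, with thinning counted only beyond the variation among replicate controls. Each affected length will equal its end distance minus its start distance, measured from the producer's edge. Complete and partial inhibition will be totaled separately.

Streaks growing better near the producer than farther away will be flagged as paradoxical, and the nearby growth described as confluent or isolated colonies. These isolates will remain candidates and be retested with fresh inoculum. An isolate will be reported as inactive under these conditions only if whole streaks match controls.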